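Anyone selecting antibody-like proteins on cultured cells would assume that those retained bind the cells. Yet cultures also deposit a surrounding matrix, whose binders are collected too unless first removed on cell-free matrix. In general, harvesting two adjoining compartments together assigns the contents of one to the other.

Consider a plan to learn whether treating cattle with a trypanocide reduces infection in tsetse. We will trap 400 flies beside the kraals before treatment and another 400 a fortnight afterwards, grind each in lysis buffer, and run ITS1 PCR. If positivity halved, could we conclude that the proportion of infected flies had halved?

Grinding harvests the fly together with its food. The blood meal, like the matrix, contributes positives of its own, so infection is overstated. Treated cattle supply fewer parasites to swallow, and positivity could therefore fall while established infections had scarcely changed. The conclusion would be unsafe.

Here the separation takes a blade. Trypanosome DNA from a meal is reported to linger for up to eight days in abdomens, but just 24 hours in heads. Head extracts nevertheless reveal T. vivax, T. congolense, Sodalis and, much more often than dissection implies, T. brucei. At both dates, remove each head with its proboscis using a fresh blade, extract it without the body, and compare head positivity as a proxy for infection.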